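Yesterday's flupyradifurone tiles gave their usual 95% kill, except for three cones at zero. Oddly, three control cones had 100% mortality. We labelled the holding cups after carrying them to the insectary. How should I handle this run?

Three treated cups and three control cups were almost certainly swapped at labelling. The numbers match, the results are mirror images, and the cups travelled unmarked. I'd record the run as invalid and repeat it, because reassigning cups by their mortality uses the result to decide the treatment.

1. Keep the counts exactly as recorded and add a note about the suspected swap. Don't apply Abbott's correction or simply drop the six cups, since the others were labelled the same way. The remaining 95% is reassuring, but only as supporting information.

2. Look for independent evidence of identity, such as photographs, existing marks on the cups or distinctive mosquito totals recorded per cone. If that identifies every cup without relying on mortality, you can make a dated correction, have a colleague check it, and keep the run if your SOP allows. Knockdown recorded at the cones would support a swap, though it may not identify individual cups.

3. Retest the six suspect tiles alongside the repeat, if you still have them, with clean cones and your usual numbers and timings. If the treated tiles kill and the controls don't, the mix-up happened after coating, most likely at the cups. If the reversal persists, the tiles themselves were probably mislabelled or given the wrong solution, so replace them.

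4. Use freshly coated tiles for the repeat if deposit age is part of your protocol. Only if fresh controls also die would I chase contamination, starting with new cups, clean cones, fresh diluent and a separate control aspirator.

From now on, give each tile, cone and cup the same code before any mosquitoes go in, and check the match at transfer. Put the label on the cup body, since netting and lids get moved. Coloured tape and a separate tray for controls make a swap obvious before you leave the bench.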